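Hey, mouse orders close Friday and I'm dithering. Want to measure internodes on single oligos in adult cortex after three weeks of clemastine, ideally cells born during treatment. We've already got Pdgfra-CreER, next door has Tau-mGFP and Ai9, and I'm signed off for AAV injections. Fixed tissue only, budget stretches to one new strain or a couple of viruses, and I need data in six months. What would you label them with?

I'd use next door's Tau-mGFP, but check which Pdgfra-CreER you have before Friday. With this reporter, the efficient Kang BAC line can give widespread GFP with no separable cells, even after one tamoxifen dose. If yours is Kang, spend the budget on the less efficient Rivers Pdgfra-CreERT2. That pairing labels a subset of OPCs and their new oligodendrocytes with full sheaths, whereas Ai9 fills myelin poorly.

Once they're paired, you should have treated adult tissue in about four months, leaving two for import and analysis. Confirm delivery time and that next door can spare breeders.

At eight weeks, gavage tamoxifen at 300 mg/kg daily for four days, since this cross recombines sparsely. Wait a week, then give clemastine at 10 mg/kg daily or vehicle. Aim for about six mice per group. Use the first offspring to check that cells are separable at days 7 and 30, and include Cre-negative and no-tamoxifen controls and a treatment day zero group for cells formed beforehand.

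Cut 100 µm sections, stain for GFP, MBP and Caspr, plus PDGFRα to exclude OPCs, and take confocal stacks in upper cortex, where myelin is sparse. Measure only sheaths with both ends visible, match layers, and treat the mouse as your n.

If import is too slow or breeding stalls, use a dilute AAV expressing membrane GFP from an MBP promoter. It gives morphology in about three weeks but labels old cells too, so add EdU during treatment to identify a subset of new ones.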